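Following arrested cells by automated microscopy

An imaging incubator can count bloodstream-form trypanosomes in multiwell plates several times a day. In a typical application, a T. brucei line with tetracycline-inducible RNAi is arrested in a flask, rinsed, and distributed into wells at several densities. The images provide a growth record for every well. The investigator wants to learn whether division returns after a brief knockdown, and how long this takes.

The most important choice is made before imaging begins. Induce with doxycycline at the lowest fully arresting concentration, searching around 300 pg/ml. A camera cannot distinguish a permanently arrested cell from one still responding to residual inducer, and the customary 1 µg/ml tetracycline can exceed the requirement several hundredfold.

Tetracycline's instability and weaker binding to the repressor might seem ideal for removal. However, it needs about 2 ng/ml and is reported to be less repeatable. At a few hundred picograms per millilitre, doxycycline is removed well enough for growth to return.

1. Prepare medium with tetracycline-free serum. Record growth at 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline, with customary induction as the reference.
2. Repeat on separate days and select the lowest concentration that matches the reference each time. Extend the series downward if every dose works.
3. Expose cells at about 3×10^5 per ml for 12 hours. Pellet, wash in 20 ml of medium, and resuspend without inducer, maintaining selection.
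4. Load wells for growth measurements. Also plate tenfold dilutions of both treated and washed, uninduced cells.
5. Image for at least three days and sample a parallel culture for target mRNA. Growth may lag by a day, and the transcript may take two or more to normalise.
6. Once the dilution plates have grown out, divide −ln(fraction of empty wells) by cells plated per well. Compare this cloning efficiency with the control, since a crowded well can fill from a small minority.
7. Challenge recovered cells with 1 µg/ml tetracycline. Renewed arrest supports true reversal, whereas continued growth suggests escape.

The doses and timings derive from one VSG RNAi line given a 12-hour pulse. Doxycycline's advantage in consistency is unquantified, and failed washout at higher doses remains a plausible but unproven risk. Titrate afresh for every clone and target.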